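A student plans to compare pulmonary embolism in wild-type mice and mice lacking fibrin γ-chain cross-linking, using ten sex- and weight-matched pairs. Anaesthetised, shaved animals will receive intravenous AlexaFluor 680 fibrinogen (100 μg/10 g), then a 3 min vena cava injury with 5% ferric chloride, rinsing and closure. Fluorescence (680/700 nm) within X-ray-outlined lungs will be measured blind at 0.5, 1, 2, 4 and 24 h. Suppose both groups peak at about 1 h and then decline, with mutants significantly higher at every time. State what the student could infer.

I start from what fibrinogen imaging relies on: the tracer must enter clots, and retained label must stand out from blood and tissue. Mutant fibrin still polymerises, since γ-chain cross-linking stabilises fibres after assembly, so it should incorporate the tracer. The tracer presumably has normal cross-linking sites, but I estimate it at roughly a tenth of circulating fibrinogen. Any partial rescue would tend to shrink the difference between strains.

Could the signal be something other than emboli? Circulating label certainly contributes, but it should be highest soon after injection and then fall, whereas these signals rise until about an hour. To explain the group difference, mutants would need consistently greater lung blood volume, leakage or tracer retention despite matched weights and doses, and losing these cross-linking sites gives me little reason to expect that. Autofluorescence is low at 680/700 nm, the animals are shaved, and both groups receive the same abdominal injury away from the measured region. I would expect these backgrounds to be largely shared. Uninjured, tracer-injected mice and lung histology would quantify the background and confirm where the label sits.

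I think the student could reasonably infer that mice lacking γ-chain cross-linking accumulate more embolic fibrin in their lungs after vena cava injury, consistent with less stable thrombi that shed material more readily. The decline fits clearance in both strains, with the mutant burden still higher at 24 h. The measurement gives relative burden, so it does not establish the number or size of emboli, or separate shedding rates from clearance rates.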